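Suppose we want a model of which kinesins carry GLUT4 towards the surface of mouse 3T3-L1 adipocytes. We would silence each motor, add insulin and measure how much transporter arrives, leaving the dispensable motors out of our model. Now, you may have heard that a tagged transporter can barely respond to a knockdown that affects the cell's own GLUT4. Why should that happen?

The cause is still open. Extra GLUT4 might cushion the pathway, or the tag's surface/total ratio might conceal a loss of native protein. Poorer knockdown is unlikely, since surface transferrin receptor responds similarly in both lines. We do know that it happens in one 3T3-L1 reporter line, with modest overexpression, ordinary fractionation and intact Akt inhibitor sensitivity. So those checks could let us strike off a necessary motor. A reporter needs knockdowns compared against parental cells first, and its important negatives repeated there. We will build our kinesin model on endogenous surface and total GLUT4 in parental adipocytes.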